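Anyone blotting bacterial DNA with an antibody against DNA:RNA hybrids would assume that a darker spot means more hybrids. However, the antibody also recognises double-stranded RNA, which survives routine cleanup and varies between strains. Enzyme digests are needed to establish how much of each spot is hybrid.

A seaweed processor might likewise take a heavier calcium precipitate to mean more of the thickener alginate. Other polysaccharides collect in it too, so only compositional analysis gives the yield. Both numbers include an unknown share of something else.

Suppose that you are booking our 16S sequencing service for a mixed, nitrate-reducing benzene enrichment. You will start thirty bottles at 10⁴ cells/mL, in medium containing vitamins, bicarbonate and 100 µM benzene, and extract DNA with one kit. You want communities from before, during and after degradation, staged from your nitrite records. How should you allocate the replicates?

Those groups would rest on a quantity that many processes can raise, and such quantities overstate any one of their sources. Nitrite corresponds to the spot or the precipitate, and respiration on other substrates to the hidden share. Bottles labelled "during" could really be "before", making bystanders look like degraders however many replicates you send.

The blot can be rescued by subtraction, but your staging cannot. Once benzene is being used, only about three nitrite may accumulate per benzene, against a theoretical 15, so subtracting the background and converting would underestimate consumption severalfold.

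Please stage your samples by measured benzene. After this much dilution, dense growth and nitrite near 0.5 mM can appear with no benzene consumed, probably at the expense of the vitamins, and degradation coincides with a flattening nitrite curve. Run gas chromatography on each bottle just before extraction, alongside uninoculated controls. Then allocate replicates evenly among benzene intact, partly consumed and depleted, regardless of age, keeping spare bottles because some may stay inactive beyond a month.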